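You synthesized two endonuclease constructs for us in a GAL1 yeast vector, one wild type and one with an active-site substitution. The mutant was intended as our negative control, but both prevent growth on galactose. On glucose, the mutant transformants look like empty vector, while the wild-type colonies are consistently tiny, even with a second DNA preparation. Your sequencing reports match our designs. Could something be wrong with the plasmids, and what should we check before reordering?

The plasmids are very probably correct, and I wouldn't reorder the same designs. Matching sequences and the same result from a second preparation argue against a synthesis or preparation fault. More likely, the wild type is so toxic that the trace expressed from GAL1 on glucose slows growth, while the mutant keeps enough activity to stop growth when fully induced. A single active-site substitution can leave residual cutting, and a few DNA breaks are enough.

Your mutant may therefore already be a usable negative control on glucose. Spot fivefold dilutions of wild type, mutant and empty vector on both sugars, using matched densities and several transformants, and score glucose as the low-expression condition. If only wild type grows poorly there, that supports toxicity through catalysis even though both fail on galactose. Check by western blot after brief induction that the two proteins are made at similar levels.

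The other real possibility on galactose is that the mutant no longer cuts but still binds DNA, or is otherwise harmful when abundant. To tell these apart, induce the mutant and empty vector for two to four hours and look for DNA damage, using Rad52 foci or Rad53 phosphorylation. Damage favours residual cutting, although tightly bound protein can also stall replication. A sensitive cleavage assay with a long incubation is more direct, if you can purify the protein.

If you need an inducible arrest, you may be able to use both plasmids as they are with weaker induction. The estradiol-responsive Gal4 regulator GEV drives GAL1 in glucose, so try 0 to 100 nM and look for a dose at which wild type stops growing and the mutant still grows. For a rougher test this week, use 2% galactose with 0.1 to 0.5% glucose. Always start from fresh transformants kept on glucose, and avoid the occasional large wild-type colony, which has probably inactivated the gene.

If you need healthy cells before induction, check the backbone on your vector map. If it is 2-micron, moving to a CEN vector or a single integrated copy should reduce the leak. If it is already CEN, use a weaker promoter such as GALS.

If you do order something, make it a mutant with two catalytic residues substituted, and confirm its expression by western blot. Should that still block growth, a DNA-binding mutant is the next control to try.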